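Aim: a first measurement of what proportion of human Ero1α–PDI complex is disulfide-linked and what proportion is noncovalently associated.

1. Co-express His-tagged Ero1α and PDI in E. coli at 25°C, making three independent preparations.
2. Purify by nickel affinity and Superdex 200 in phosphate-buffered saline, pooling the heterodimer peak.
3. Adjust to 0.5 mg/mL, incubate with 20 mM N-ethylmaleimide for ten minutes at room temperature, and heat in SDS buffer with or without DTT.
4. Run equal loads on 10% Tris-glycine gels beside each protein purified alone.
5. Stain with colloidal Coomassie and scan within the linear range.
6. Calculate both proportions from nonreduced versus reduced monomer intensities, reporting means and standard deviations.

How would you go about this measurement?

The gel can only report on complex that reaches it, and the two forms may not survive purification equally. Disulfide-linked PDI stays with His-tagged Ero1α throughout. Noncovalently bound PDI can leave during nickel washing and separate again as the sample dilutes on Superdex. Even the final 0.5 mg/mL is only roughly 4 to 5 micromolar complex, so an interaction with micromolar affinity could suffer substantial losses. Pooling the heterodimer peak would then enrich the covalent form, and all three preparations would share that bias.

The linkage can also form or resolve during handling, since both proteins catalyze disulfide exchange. Both concerns can be met by restricting the claim to the purified peak. But will a bond present in that peak survive to the gel? That requires N-ethylmaleimide to cap every thiol able to attack it. Each PDI active site has two cysteines, and when the first is joined to Ero1α, the second sits three residues away, ready to break the link. The reagent is applied to folded complex, where this resolving cysteine may be buried. On unfolding, it could attack its neighbor before reagent arrives from solution. Linked complex would then run as monomers and be counted as noncovalent, consistently across all three preparations. More reagent or time would do little for an inaccessible thiol.

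The measurement should therefore have two changes. First, replace the resolving cysteine with alanine in each active site separately, including Cys400 in the C-terminal site, and process these complexes beside wild type, requiring the linked band to migrate alike. A large rise in linkage would implicate that cysteine, although a mutant can also stabilize a transient bond. Second, report the wild-type linked fraction as a lower bound, alongside the mutant values and the partners' molar ratio from the reduced lanes, without calling the remainder noncovalent.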